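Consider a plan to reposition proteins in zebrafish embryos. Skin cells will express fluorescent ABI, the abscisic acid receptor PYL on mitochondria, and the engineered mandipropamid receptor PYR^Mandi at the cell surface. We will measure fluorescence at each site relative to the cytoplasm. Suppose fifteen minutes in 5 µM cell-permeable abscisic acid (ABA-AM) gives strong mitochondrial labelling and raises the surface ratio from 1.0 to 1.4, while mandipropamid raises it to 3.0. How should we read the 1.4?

Start with what makes up a surface reading. It contains a resting signal, any overlapping light from nearby structures, and ABI recruited by the treatment. It is tempting to dismiss the last contribution because ABA-AM is meant for PYL. However, micromolar ABA-AM weakly activates PYR^Mandi in mammalian cells, for reasons that remain unsettled. That makes it a possibility to test in fish.

1. Remove the resting signal. With a vehicle ratio V and a ratio W after the wrong ligand, the unexplained increase is W − V.

2. Put that increase on a scale. If the intended ligand gives a ratio I, the relative response is L = (W − V)/(I − V). Taking 1.0 as the vehicle value gives 0.4/2.0, or a fifth of the mandipropamid response. This describes the signal without explaining it.

3. Separate the sources. Make embryos with fluorescent ABI and only PYR^Mandi, and others with ABI and only PYL. Expose separate groups of each to vehicle, ABA-AM and mandipropamid at the working doses for fifteen minutes. Calculate L for each receptor, since one direction does not predict the other.

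4. Interpret the controls. Surface recruitment by ABA-AM in embryos with only PYR^Mandi demonstrates a leak. A surface rise in embryos with only PYL points to a signal that does not need the engineered receptor. If neither appears, a leak could still occur with both receptors together.

5. If there is a leak, first try reducing ABA-AM. Measure mitochondrial recruitment alongside L, because the wanted response may shrink too. A 200 nM dose is workable in COS-7 cells, but embryos need their own titration.

6. Repeat the chosen conditions with both receptors present, keeping expression and exposure as in the real experiment.

Treat the 1.4 as possible activation of the second switch. Keep the pair if some dose gives sufficient mitochondrial recruitment with a tolerable L, and otherwise test the gibberellin system, with its own partner, in place of abscisic acid.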